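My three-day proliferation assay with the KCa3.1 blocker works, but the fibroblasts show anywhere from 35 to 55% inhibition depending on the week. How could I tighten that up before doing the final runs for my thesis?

That spread is fairly ordinary for a three-day assay, so I'd standardize a few things and go ahead.

- Seed equal numbers from a narrow passage range, keeping controls below about 80% confluence at the end, since crowding shrinks the apparent inhibition.
- Reserve one serum lot, because serum affects both growth and free drug concentration.
- Use single-use drug aliquots, matched DMSO and a fixed interval between seeding and dosing.
- Fill the edge wells with PBS and average four to six wells per condition.

Plot your existing inhibition values against control growth. If they track together, add a day-zero plate and compare growth rates. Then do four or five independent runs, each with its own vehicle control, and show every run with the mean and confidence interval.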